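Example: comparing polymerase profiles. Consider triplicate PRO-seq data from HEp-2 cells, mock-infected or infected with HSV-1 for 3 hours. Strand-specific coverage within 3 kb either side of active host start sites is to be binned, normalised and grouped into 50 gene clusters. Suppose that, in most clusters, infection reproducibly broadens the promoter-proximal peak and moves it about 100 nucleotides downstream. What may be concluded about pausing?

Reading a PRO-seq peak as a pause relies on two things that usually hold in uninfected cells: the polymerases came from that gene's promoter, and they started where you think they did. Both deserve a look in infected cells.

HSV-1 disrupts termination, so polymerases from an upstream gene can run through a neighbouring promoter. To explain your result, however, this would have to affect most clusters, on the correct strand, at a level rivalling the promoter peak. At 3 hours read-through is still developing and reaches only genes with a suitably placed active neighbour. It also produces a broad rise on both sides of the start site, which would scarcely move a local maximum. Your 3 kb of upstream coverage would expose affected genes, and I would not expect them to account for a widespread 100-nucleotide shift.

Initiation could also have moved, since PRO-seq locates the 3′ ends of nascent RNAs. Alternative starts may explain individual genes, but most clusters would need to switch to new sites a similar short distance downstream. A change in the shared machinery of early elongation is much more economical and also explains the broadening. Mapping capped 5′ ends would settle the matter for any particular gene. Overall scaling cannot create the shift, because it changes peak height without changing position.

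You can reasonably conclude that, by 3 hours, infection shifts promoter-proximal polymerase accumulation downstream and spreads it over a wider region at many active host genes. The likeliest reading is that polymerases travel roughly 100 nucleotides farther before pausing and pause at less tightly defined positions. These occupancy profiles do not, on their own, give you pause duration, release rate or the factor responsible.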